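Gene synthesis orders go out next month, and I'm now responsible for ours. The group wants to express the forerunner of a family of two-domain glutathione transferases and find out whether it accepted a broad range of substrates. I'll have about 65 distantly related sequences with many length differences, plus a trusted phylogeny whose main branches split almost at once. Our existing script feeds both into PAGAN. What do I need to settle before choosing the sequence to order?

The assays will describe whatever protein I order, so the alignment behind it deserves my attention first. The script's use of the tree is the weak point. In simulated families that are divergent, indel-rich and star-like, PAGAN and Clustal Omega give worse near-root ancestors when guided by the true phylogeny, although almost every other node improves. My target sits exactly where they lose. Our enzymes are real and our tree is estimated, so I'm taking the simulated behaviour as my working assumption.

If I kept PAGAN, I'd remove the tree argument for this node. If I moved to PRANK, I'd keep it, since PRANK gains about ten percentage points near the root. But MAFFT L-INS-i and E-INS-i beat both at that depth, and two domains point me to E-INS-i.

I should tell the assay team to expect something like a fifth of positions to be wrong even then.

I'll align with E-INS-i, leave the columns untouched and run FastML marginal reconstruction on our phylogeny, with maximum-likelihood indels and a nongap cut-off of 0.50. That root sequence goes on the order form.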